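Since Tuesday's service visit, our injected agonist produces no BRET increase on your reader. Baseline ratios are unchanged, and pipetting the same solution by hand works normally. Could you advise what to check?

The most likely cause is that the agonist is not reaching the wells, because the injector line was left unprimed, loose or misaligned after the service. Your normal baseline and manual response indicate that the cells, agonist and optics are fine.

Please start by running your usual protocol with coloured water and an empty plate, weighing it before and after. Ten 50 µl injections should add about 0.5 g. What you see will tell you where to look:

If little or no liquid arrives, check that the inlet reaches the bottom of the reservoir, the fittings are finger-tight and the tubing is not kinked. Prime until the stream is steady and free of bubbles. A syringe that keeps drawing air suggests a loose fitting or faulty valve.

If liquid lands in the wrong place, check that the injector head is fully seated and the correct plate type is selected. Stop and clean up any spill inside the reader before continuing.

If the wrong pump runs, or none does, the lines may have been swapped or the settings reset. Confirm the pump assignment, volume, selected wells and injection time against a run from before Tuesday.

If the correct volume arrives, the line may still hold water or cleaning fluid, so the first wells receive little agonist. Flush thoroughly with water and then buffer, and prime with at least two to three line volumes of agonist. New tubing can also adsorb peptides or hydrophobic compounds, which 0.1% BSA often reduces. Check the injection speed as well, since a slow setting can mix poorly.

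To confirm, collect some agonist from the injector tip and pipette it onto cells by hand. If it works, look at mixing and read timing. If it fails, the agonist is being diluted or lost in the line.

Should the fault persist, request a return visit, quoting the service report and your dispense results. Manual addition is fine meanwhile for responses that develop over minutes.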